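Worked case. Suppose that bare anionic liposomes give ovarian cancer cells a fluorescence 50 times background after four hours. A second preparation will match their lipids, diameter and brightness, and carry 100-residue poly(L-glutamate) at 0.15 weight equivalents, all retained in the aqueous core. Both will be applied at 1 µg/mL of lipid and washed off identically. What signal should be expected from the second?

Unequal labelling often spoils such comparisons, but these particles are equally bright.

Adding a long, charged polymer to a particle raises another possibility, which is that it will mask a surface that already binds cells. Densely end-grafted chains can do so, probably by forming a hydrated barrier. With this polymer at this loading, grafting cuts association about tenfold in one ovarian cancer line, which would turn 50 times background into about 6.

Masking, however, requires chains between the membrane and the cell. Here they are all enclosed in the core, so the weight ratio says nothing about surface coverage. An approaching cell meets the same bare lipid in both preparations.

Take the relative association, r, as 1. With autofluorescence A and bare signal S, the expected signal is A + r(S − A), or 1 + 49, which is 50 times background. Keep the usual dose and detector settings, and budget no extra lipid.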